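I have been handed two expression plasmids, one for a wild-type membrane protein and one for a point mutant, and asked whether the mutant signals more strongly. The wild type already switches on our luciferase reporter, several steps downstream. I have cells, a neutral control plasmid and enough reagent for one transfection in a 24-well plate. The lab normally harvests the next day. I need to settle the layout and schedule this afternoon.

My numbers will come from a chain of events: plasmid makes protein, protein drives the pathway, and luciferase accumulates. Overexpression can push that chain to its ceiling, where the wild type catches up. By 24 hours, even a threefold advantage could be invisible. I feel like allowing extra time for trafficking and indirect signaling, but neither is reason enough to wait.

So I will lyse about 9 hours after adding the mix, using 100 ng each of effector and reporter per well. That timing rests on little evidence, and I must check that both variants clearly exceed the control. If they barely do, a repeat should go somewhat later.

Any spare mix goes to a 24-hour series, doubling the effector from about 6 ng, with reporter fixed and neutral plasmid equalizing total DNA.

For each time and dose separately, I will divide each variant's signal by the neutral control's, then divide mutant induction by wild-type induction. I also need an immunoblot from matching wells, since extra protein could mimic extra potency.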